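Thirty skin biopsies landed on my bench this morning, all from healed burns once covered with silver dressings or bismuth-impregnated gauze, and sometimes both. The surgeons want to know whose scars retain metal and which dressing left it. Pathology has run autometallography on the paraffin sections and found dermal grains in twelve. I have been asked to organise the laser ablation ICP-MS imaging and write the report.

I should image all thirty, each on the section next to its stained slide. The eighteen without grains have only been shown to lack deposits that can be developed. Metal held in some other chemical form could still be plentiful enough for ablation, and skipping them might lead me to clear scars that contain it. Reversing the order wouldn't help, because the stain catches traces too slight for the instrument.

I know of no dependable disagreement rate for skin. I'll get one by scoring silver-107 and bismuth-209 blind, with mercury-201 alongside, and working out what share of the eighteen show metal. That goes in the report with its binomial confidence interval and the full two-by-two table. Where neither test finds anything, I'll write "not detected".

Blaming a dressing for the grains takes another step. A scar could map for silver while its grains actually formed on bismuth. For biopsies positive both ways, I'll dissolve out silver from an extra section with potassium cyanide, working to our cyanide procedure, and stain again. A cleared section favours silver, whereas unchanged grains favour bismuth or mercury.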